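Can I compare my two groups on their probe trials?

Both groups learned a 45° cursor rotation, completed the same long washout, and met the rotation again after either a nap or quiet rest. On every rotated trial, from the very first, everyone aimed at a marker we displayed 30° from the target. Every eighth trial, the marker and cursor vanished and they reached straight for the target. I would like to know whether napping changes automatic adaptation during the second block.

Your marker fixes the aim at 30° in both groups, and that settles it. Probes mislead when people occasionally keep aiming on them and one condition involves more aiming, as when a freely chosen strategy is recalled during relearning. The probe difference is roughly the implicit difference plus the leaked fraction times the aiming difference. Your aiming difference is zero, so any carryover should lift both groups about equally. They also share the same washout. Go ahead and average each person's probe hand angles, then compare the groups with a two-sided test.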